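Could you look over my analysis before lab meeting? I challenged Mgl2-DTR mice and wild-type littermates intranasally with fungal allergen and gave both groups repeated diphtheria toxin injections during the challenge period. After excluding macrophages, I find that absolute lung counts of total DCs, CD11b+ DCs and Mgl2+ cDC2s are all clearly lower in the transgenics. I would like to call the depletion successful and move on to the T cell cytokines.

Your reading is sound. DC totals can conceal a loss during repeated CD11c-directed depletion in inflamed lung, because CD64+ inflammatory DCs rise and fill the gap. Your receptor is driven by Mgl2, where a fall in total lung DCs is expected, and your target subset fell along with the totals.

1. Report Mgl2+ cDC2 depletion as 1 − (mean transgenic count / mean littermate count).
2. Show the lower totals alongside it, with one point per mouse.
3. Proceed to the cytokine comparison as planned.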